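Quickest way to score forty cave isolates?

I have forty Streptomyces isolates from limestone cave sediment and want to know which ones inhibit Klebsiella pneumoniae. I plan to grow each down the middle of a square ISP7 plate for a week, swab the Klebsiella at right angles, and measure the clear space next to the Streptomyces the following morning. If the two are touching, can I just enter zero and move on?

Best answer: No, because that would throw out active isolates. On ISP7, K. pneumoniae grows close to some cave Streptomyces yet thins out or disappears farther along the streak. A ruler placed at the edge gives those isolates the same zero as an inactive one.

Add a matching ISP7 plate carrying an inactive isolate, and give it the same 7 days at 28°C. Suspend fresh overnight Klebsiella colonies in LB broth to an OD625 of 0.08–0.13, swab the streaks 2 cm apart, and incubate overnight at 37°C.

The step that matters most is the reading. Put each plate next to the control and follow the streaks all the way to their tips. Write down where any affected stretch begins and ends, and whether growth there is absent or just impaired.

For a doubtful patch, repeat with replicates swabbed toward and away from the producer. Real inhibition returns at the same distance while the control grows evenly.

Put every isolate with an inhibited stretch on your hit list, including those the Klebsiella touches.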